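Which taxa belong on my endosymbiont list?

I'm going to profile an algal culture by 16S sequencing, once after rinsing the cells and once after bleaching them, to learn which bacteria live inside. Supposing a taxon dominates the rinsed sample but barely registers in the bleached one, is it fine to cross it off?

Best answer: Keep it. Surface bacteria give that pattern, but so does a chlamydial symbiont that lives within Cladocopium cells and on their walls. Most of its population might be external, yet crossing it off would discard a real endosymbiont.

Locate your taxon by fluorescence in situ hybridization on rinsed, unbleached cells, with a specific probe and an antisense control. Inspect confocal stacks of a few dozen positive cells in orthogonal views. Clear signal inside means it is at least partly intracellular. Until you have those images, report it as closely associated (internal or tightly attached), with its location unresolved.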